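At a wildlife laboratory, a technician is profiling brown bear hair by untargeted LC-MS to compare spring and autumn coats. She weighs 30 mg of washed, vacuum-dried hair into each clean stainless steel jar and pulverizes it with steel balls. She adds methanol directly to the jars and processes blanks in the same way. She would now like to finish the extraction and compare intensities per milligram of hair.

**1. When does extracting in the grinding vessel cause trouble?**

It does so when steel beads scratch plastic and solvent then leaches contaminants that can suppress signals. The dry powder should then be moved to a clean tube and weighed before extraction.

**2. Does that apply here?**

No. Her jars are steel, so there is no plastic wall to scratch.

**3. How should she continue?**

She should extract in the jars as planned and apply her usual blank filter. Since all the powder is extracted, she divides each intensity by the dry mass she loaded.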